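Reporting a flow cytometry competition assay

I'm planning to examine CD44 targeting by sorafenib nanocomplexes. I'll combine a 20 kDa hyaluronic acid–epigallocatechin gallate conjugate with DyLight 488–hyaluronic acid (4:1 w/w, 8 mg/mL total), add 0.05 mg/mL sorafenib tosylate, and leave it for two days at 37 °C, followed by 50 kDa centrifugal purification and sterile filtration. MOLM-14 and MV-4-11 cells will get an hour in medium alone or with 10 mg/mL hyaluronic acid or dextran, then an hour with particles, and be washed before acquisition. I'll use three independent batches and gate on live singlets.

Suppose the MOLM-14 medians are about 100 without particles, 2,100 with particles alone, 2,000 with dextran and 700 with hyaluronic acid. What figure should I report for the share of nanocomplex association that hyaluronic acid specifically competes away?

Report about 65% of nanocomplex association as specifically competed by hyaluronic acid in MOLM-14 cells.

Subtracting the background of 100 leaves 2,000 for particles alone, 1,900 with dextran and 600 with hyaluronic acid. Hyaluronic acid therefore removes 70% of the signal, while the same concentration of a control polysaccharide removes 5%. The specific share is the difference: (1,900 − 600) / 2,000 = 65%.

Could the labelled hyaluronic acid alter particle size or charge enough to mislead? It would have to change how the surface engages cells, and a small dye carried on a fifth of the input polymer is unlikely to do that when the surface is already dominated by anionic hyaluronic acid. The same particles also go into all three treatments, so a general shift in uptake largely divides out of the percentage.

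Calculate the value separately for each of your three batches and give the mean and standard deviation, with the 70% and 5% reductions alongside. The result is consistent with most association occurring through hyaluronic acid receptors such as CD44.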